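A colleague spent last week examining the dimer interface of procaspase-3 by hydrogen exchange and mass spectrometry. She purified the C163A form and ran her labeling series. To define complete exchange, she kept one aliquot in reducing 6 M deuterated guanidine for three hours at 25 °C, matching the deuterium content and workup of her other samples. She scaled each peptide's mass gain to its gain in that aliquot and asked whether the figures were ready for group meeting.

Her normalization is sound. A lengthy incubation in denaturant becomes a concern when a protease is catalytically competent, since it may chop up its own chain and remove peptides needed for the correction. That would justify preparing both inhibitor-treated and untreated aliquots.

Her C163A protein lacks the cysteine that performs the cleavage, so it cannot process itself. Adding an inhibitor would protect nothing. She has also matched the deuterium content and sample handling, as the ordinary correction requires. She should keep the single control and present the percentages as calculated.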